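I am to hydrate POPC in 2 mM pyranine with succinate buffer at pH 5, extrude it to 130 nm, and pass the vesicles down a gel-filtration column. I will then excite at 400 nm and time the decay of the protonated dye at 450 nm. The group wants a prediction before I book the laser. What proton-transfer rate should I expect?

The plan treats the container as scenery, yet a small amount of solute will be shut in with a great deal of wall. Given enough surface, feeble contacts can hold even very soluble molecules. Beads used to handle extracellular vesicles do this to RNA, keeping enough through the washes to pass for loaded cargo.

My wall is the inner leaflet, which amounts to over a hundred millimolar lipid facing 2 mM dye. Some pyranine probably associates with it. Arguing that most of the lumen is far from the membrane would assume that the dye is evenly spread. I couldn't deduce the effect on the rate from this, but it is known to be a slowing, and quoting the bulk 9 ns⁻¹ would put me nearly twofold too high.

I will predict about 5 ns⁻¹, a decay of roughly 200 ps. The evidence is thin, so I'll let the rate float between 2 and 12 ns⁻¹, fitting the initial decay with the instrument response included. I'll run the column just before measuring, because outside dye hides the slowdown, and a reading of 9 should send me looking for leakage or poor separation. If the group later asks about protons at the membrane surface, I'll need a lipid-tethered probe, since trapped dye doesn't report them reliably.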